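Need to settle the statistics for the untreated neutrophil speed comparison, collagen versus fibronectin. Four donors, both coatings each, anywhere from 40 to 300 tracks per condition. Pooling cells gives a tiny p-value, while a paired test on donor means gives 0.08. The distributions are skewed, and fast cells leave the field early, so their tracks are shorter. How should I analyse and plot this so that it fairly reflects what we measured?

Use the paired analysis of donors, with n = 4. Cells from one donor aren't independent replicates, so the pooled p-value greatly overstates the evidence. Your 0.08 means the difference remains uncertain, and its size and consistency are more informative than the threshold.

Calculate each track's mean speed as path length divided by duration, using the same frame interval throughout. Keep short tracks, with a low minimum such as five frames, because demanding long ones selectively removes fast cells. Avoid comparing total distance or net displacement, which depend on duration. There is also an opposite bias: fast cells enter the field more often and can generate several track fragments. The simplest protection is to analyse only cells present in the first frame, over a short common window that nearly all complete. Check that exclusions are similar between coatings.

For the skew, take each donor's median speed on each coating, log those eight values, and run a paired t-test. Report the back-transformed ratio with its 95% confidence interval. Give donors equal weight, since 40 tracks usually estimate a median reasonably well. Fix this plan now and report the original result as a sensitivity check, whichever p-value is smaller. Skip the Wilcoxon test, which cannot give a two-sided p below 0.125 with four pairs. A mixed model is useful if you need covariates, but it must let the coating effect vary by donor and will probably give a similar answer.

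Plot it as a SuperPlot, with faint individual cells coloured by donor, large symbols for donor medians, and lines joining each pair. Put the four ratios and their confidence interval alongside, and give track counts in the legend. If many cells are stationary, also show the motile fraction.

If you need a firmer conclusion, more donors will help far more than more tracks. Set that number beforehand from the smallest difference you care about, and image a larger field so that fast cells stay in view.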